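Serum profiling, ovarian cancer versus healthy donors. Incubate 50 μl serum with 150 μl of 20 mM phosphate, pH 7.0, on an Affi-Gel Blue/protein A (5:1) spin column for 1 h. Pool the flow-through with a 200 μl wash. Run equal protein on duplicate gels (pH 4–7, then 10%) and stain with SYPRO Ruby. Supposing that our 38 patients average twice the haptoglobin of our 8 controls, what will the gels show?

Affi-Gel Blue captures albumin through its Cibacron Blue dye, and protein A captures most IgG. Removing them lets the remaining proteins make up several times more of each gel load. The gels separate these by charge and then by size, and SYPRO Ruby responds approximately linearly over a range that easily covers a twofold difference.

The blue dye is not specific for albumin, so could it remove haptoglobin too? It does retain some other proteins, including lipoproteins and certain complement and clotting factors. To erase this difference, however, it would have to take out most of the haptoglobin or remove proportionally much more from patients. Haptoglobin binds the dye poorly and mainly passes through at neutral pH, and the pooled wash recovers what is left between the beads. At roughly 1 mg/ml in normal serum, it is far above the detection limit, and a modest fractional loss in both groups would leave the ratio intact.

Both groups should therefore show little albumin and IgG, with a clear train of haptoglobin beta-chain spots at roughly 40–45 kDa and pI 5–6. The train arises largely from differences in sialylation. Its summed intensity should average about twice as much in patients as in controls. Equal protein loading may trim the ratio slightly, because haptoglobin and other acute-phase proteins also add to the patients' total.

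The alpha chains, at roughly 9 and 17 kDa, will run at or near the front of a 10% gel and vary with haptoglobin genotype, so quantify the beta train. Average the duplicate gels for each donor before comparing the 38 patients with the 8 controls. Individual values will probably overlap, since haptoglobin varies widely among healthy people, but the patient gels will show a visibly stronger train overall, at close to twofold.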